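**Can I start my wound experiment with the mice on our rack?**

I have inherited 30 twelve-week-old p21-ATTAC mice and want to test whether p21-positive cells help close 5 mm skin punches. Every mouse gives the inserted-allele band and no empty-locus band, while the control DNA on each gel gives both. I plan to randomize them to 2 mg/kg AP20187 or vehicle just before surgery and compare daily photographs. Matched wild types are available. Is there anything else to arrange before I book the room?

You can book it and use those mice.

The time to hold off is when the animals are heterozygous, or have only been scored as transgene-positive. With one copy, a single 2 mg/kg dose may leave healing unchanged, probably because too little caspase is made. You would then breed homozygotes before trusting a negative result. Your assay detects both alleles, and your mice lack the empty one, so they are already homozygous. Further breeding or copy-number qPCR would add nothing.

Your schedule is also suitable. Cells bordering a wound can turn stored mRNA into p21 protein in around an hour and a half, and their main contribution comes in the first few days.

Run it in the ordinary way.

1. Randomize as planned, setting aside animals from each group for early tissue collection. Give the drug to some wild types as well, to see whether it affects healing without the transgene.
2. Inject, make the punches, and photograph them immediately beside a ruler.
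3. Repeat the photographs daily and calculate 100 × current area ÷ starting area. Specify days 1–3 as your main comparison, with the mouse as the experimental unit.
4. Collect the reserved wounds at roughly 24 hours and stain for p21 protein. The mRNA is a poor guide because normal skin contains it too. Tally dermal and epidermal cells separately, as the loss may be confined to the dermis. Measure the advancing epidermal tongue in your early sections as well.
5. Read the curves as usual, assigning any delay only to the population you depleted.
6. For independent support afterward, inhibit p21 with UC2288 at 10 mg/kg, comparing days 0–2 against days 3–5.

Labs have had mixed outcomes and the evidence is modest, so a delay is not guaranteed. Your 24-hour stain will show whether the ablation works in your hands.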